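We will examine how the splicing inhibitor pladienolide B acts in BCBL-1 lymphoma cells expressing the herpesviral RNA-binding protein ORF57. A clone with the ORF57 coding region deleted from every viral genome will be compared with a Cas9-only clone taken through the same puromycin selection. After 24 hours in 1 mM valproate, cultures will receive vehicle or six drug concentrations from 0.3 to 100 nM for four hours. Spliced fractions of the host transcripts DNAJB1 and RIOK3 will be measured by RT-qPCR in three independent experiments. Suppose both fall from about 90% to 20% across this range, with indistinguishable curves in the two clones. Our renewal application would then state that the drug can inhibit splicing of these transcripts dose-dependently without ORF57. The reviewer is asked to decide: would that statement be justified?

The statement requires that the drug inhibit splicing in cells lacking ORF57, so the first issue is whether any could remain. BCBL-1 cells carry many viral episomes, and a partial edit could leave a source of protein. Here, however, the coding region is gone from every genome, and protein inherited from the founding cell would have been diluted during clonal expansion. Pladienolide B entering these cells encounters its target, the host SF3B complex, with no ORF57 present.

A more serious possibility is that valproate reactivates only a minority of cells. Many control cells would then also lack ORF57, and their RNA could mask an altered drug response in the lytic minority. Indistinguishable curves would therefore be weak evidence that ORF57 has no influence on sensitivity. But the application says only that the drug can act without it. That rests on the curve in the deletion clone, which stands however few control cells reactivate. Likewise, a peculiarity of one clone, or of puromycin selection, could shift potency but could not supply the missing protein.

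The remaining issue is whether the fall reflects splicing inhibition. Valproate can alter host RNA processing, but the vehicle cultures receive it too, and the transcripts start at about 90% spliced. Four hours allows newly made, unspliced RNA to accumulate while leaving little time for cell death to dominate. A simple transcriptional shutdown would tend to deplete precursors and raise the spliced fraction. A graded fall to 20% in two transcripts, at nanomolar concentrations of a direct spliceosome inhibitor and across three independent experiments, is well explained by the drug's established action.

The reviewer can conclude with high confidence that, given those results, the statement would be justified as written.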